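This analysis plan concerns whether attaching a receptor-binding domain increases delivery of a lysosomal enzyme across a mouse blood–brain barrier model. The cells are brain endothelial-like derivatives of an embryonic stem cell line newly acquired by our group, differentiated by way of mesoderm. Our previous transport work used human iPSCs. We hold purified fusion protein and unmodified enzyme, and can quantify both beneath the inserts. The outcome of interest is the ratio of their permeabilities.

A resistance time course will precede any protein dosing, because the expected week of maturation is based on a single mouse line. Reusing our human two-day timetable would probably add a large leak to both measurements and pull their ratio toward one.

The pilot will use 1 × 10⁶ cells/cm² on 80 µg/mL collagen IV plus 20 µg/mL fibronectin, with laminin-211 as an alternative. Laminin-511 is omitted because it tends to give a much looser barrier. Cultures will be fed daily with 10 µM retinoic acid present throughout.

Through day 11, we will plot TEER, the transendothelial electrical resistance, as (measured resistance − blank) × area. Weak readings in the first three days will not count as failure. The main experiment will take place where the curve levels off, anticipated between days 5 and 10, with a provisional minimum of 300 Ω·cm².

For each protein, Papp equals receiver accumulation rate/(area × donor concentration). We will remove the filter contribution using 1/Pe = 1/Papp − 1/Pblank and report the fusion-to-enzyme Pe ratio for each differentiation.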